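Holding hydrogel microneedles in place under a liquid reservoir

When hydrogel-forming microneedles are fed from a liquid reservoir in a Franz cell, holding them down with a light, loose weight can give replicates that deliver nothing. This happens with a mesh basket weighted to 8 g under PEG 400 on neonatal pig skin. Some cells deliver well and have swollen needles in place. Others show an imprint on the skin, but the needles are out of place and unswollen. The usual steel weight blocks liquid from reaching the array, so a permeable weight is a tempting substitute, but it can cost you runs or make a deliverable compound look erratic. Be alert whenever liquid sits above an unsecured array, especially if zeros appear among good replicates.

An array outside the skin delivers almost nothing, because PEG 400 does not swell the hydrogel and carries little drug across skin without needles. The likely explanation for the failures is that the loose weight lets the needles come out before they swell, although they may never have penetrated properly.

A workable remedy is a rigid, open grid clamped over a thin spacer. Insert the array, and use a 0.5 mm steel spacer ring to leave room for swelling. Cover the array with a steel grid 28 mm across and 0.5 mm thick, with about 60 mm² open. Round holes or a cross pattern will serve. Clamp the grid between the donor chamber and the skin, then add 1 mL of formulation.

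Held this way, most arrays are still in place at 24 hours, and hydrophobic compounds cross from PEG 400 or propylene glycol. The grid is not established as better than other restraints. An adhesive foam border avoids the zero-delivery cells seen with the basket, but covers part of the backing.

Inspect every cell on dismantling to see that the needles are still embedded, and do not count a zero from a loose array against the compound. Swelling alone is not enough to go on if the reservoir is water-based, because water itself swells the hydrogel.

The failure is known for one hydrogel under one light weight and solvent. With another weight, hydrogel, solvent or skin, assume neither that your restraint is safe nor that these grid dimensions will suit.

Before the main experiment, run several cells with your current restraint and several with the grid and spacer, inserting the arrays identically. If all your arrays stay embedded, keep your method and go on inspecting each run. Otherwise, adopt the grid if it holds them in place more reliably.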